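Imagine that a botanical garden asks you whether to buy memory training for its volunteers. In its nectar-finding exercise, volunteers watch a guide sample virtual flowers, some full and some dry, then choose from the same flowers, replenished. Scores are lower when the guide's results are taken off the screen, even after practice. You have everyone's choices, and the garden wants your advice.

Those scores come from what people remember combined with what they try to do. Take the display away, and a minority may start reproducing the guide's every choice, dry flowers too. Practice need not prevent this. Averaged in, they make everybody look slightly forgetful.

So go person by person. Using rounds where the guide met a dry flower, find who duplicated the whole selection at least half the time. Count them in each condition, then recompute the difference without them. If it largely closes, ask what they intended and test their recall of outcomes before buying any training.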